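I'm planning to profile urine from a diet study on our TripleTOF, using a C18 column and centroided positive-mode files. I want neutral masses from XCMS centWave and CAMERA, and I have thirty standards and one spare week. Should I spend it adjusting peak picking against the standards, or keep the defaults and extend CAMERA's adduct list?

Spend it on the standards. Your second option lets a preset size requirement decide what exists before anything interprets it. Requirements that suit big signals tend to reject small, real ones wholesale. Electrophysiologists face this with tiny immune cells from tumours, whose proton currents are so slight that the usual acceptance criteria would probably throw out many valid recordings.

Your small signals are adducts and fragments, and centWave's default prefilter drops any trace without three scans reaching 100. CAMERA needs at least two related ions, so you would lose masses, and no added adduct rule can match an ion that was never picked.

With centroided TripleTOF files, that default can cost you most companion ions even though nearly every [M+H]+ turns up. Begin at `prefilter = c(0, 0)`, with `noise = 0` and `snthresh = 6`. Lowering `snthresh` alone won't help, because the prefilter acts first. List each standard's co-eluting ions from the raw spectra, and tighten settings only while those survive. Group with `groupFWHM`, compare with and without `groupCorr`, and lower its correlation cutoff if true pairs separate.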